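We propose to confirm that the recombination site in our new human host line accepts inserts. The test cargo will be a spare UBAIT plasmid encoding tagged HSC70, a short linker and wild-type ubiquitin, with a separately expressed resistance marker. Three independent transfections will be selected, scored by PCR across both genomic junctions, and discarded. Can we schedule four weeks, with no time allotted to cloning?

The cargo includes a tag that cells can treat as a destruction signal, which matters whenever a readout depends on the tagged protein surviving. In partner trapping, wild-type ubiquitin can abolish nearly all HSC70 hits despite working for HSP70, probably through lysine 48 chains and the proteasome. An interaction screen would need time to rebuild with K48R.

This proposal, though, scores DNA. The fusion may well be degraded, but that cannot remove an integrated cassette or change its junctions. Selection relies on a separate protein, and the cells will not go on to a screen.

I support the schedule. Use the plasmid as it stands, keep the three transfections, and run both junction reactions with parental DNA as the usual negative control.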